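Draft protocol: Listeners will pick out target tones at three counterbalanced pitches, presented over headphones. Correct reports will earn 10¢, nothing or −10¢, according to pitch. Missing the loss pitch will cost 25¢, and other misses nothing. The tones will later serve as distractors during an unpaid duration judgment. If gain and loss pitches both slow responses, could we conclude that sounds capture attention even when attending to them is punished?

Comments: The response described as punished is the cheapest one available. A learner who compares outcomes can experience such a response as rewarded, even while the balance falls. Detecting the loss pitch saves 15¢, more than detecting the gain pitch earns, so reward alone could explain both effects and your conclusion would not follow.

With colors, such schedules produce loss capture, probably for this reason. For tones it remains a suspicion, which these changes would help to test.

1. Give zero for all errors and timeouts. Make correct loss reports cost 10¢ with 80% probability and otherwise pay 10¢, reversing this for gain.
2. Pilot accuracy and timeouts by pitch and block. People largely continue answering in the visual task, but confirm that listeners do.
3. Always play the pitch with the fewest correct reports, settling ties at random.
4. Ask afterward what governed earnings, and test whether listeners who mention pitch show more loss capture, which would suggest that they detected it and withheld responses.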